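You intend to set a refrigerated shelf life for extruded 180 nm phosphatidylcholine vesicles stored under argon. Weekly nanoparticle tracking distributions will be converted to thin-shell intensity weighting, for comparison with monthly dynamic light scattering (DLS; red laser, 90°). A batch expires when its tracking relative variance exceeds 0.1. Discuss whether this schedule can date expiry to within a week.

Model answer: The endpoint is a threshold on a reweighted spread. If the weights fade towards the margins of a population, changes there barely register, and more frequent sampling cannot reveal them.

Here, vesicles growing towards 350 nm receive almost no weight, and small ones receive little. Probably because of this, converted relative variance is typically about 40% lower than the DLS polydispersity index. Expiry could be recorded late or missed, overstating the shelf life.

Weekly sampling is useful only once the conversion, which does not reconcile the means either, is dropped. Estimate each number-weighted distribution by iterative maximum likelihood, and follow its mean and its variance divided by the squared mean. Check these against the cumulant diameter and index, expecting the widths usually to agree within 0.05. As either nears 0.1, run DLS weekly too, and decide expiry from both.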